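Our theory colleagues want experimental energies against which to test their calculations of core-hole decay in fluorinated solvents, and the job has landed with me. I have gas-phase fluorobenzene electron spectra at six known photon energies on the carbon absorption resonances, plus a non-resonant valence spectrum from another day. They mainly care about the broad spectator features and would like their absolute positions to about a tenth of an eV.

Every spectator energy will inherit any error in my reference, so that choice comes first. The tabulated first ionisation energy is tempting, but it only helps if I can locate the origin on resonance. Motion in the core-excited molecule may shift intensity into higher vibrational levels. Misreading one of those could use up the whole error allowance, and the calculations would get the blame.

I'll let envelope stability decide. Once the non-resonant spectrum is calibrated on its origin, I'll compare each isolated participator band with its direct version at equal resolution, ignoring height and offset. I want the one least reshaped across all six energies. It must also stay measurable, which may rule out orbitals with little density on the excited carbon.

For that band I'll use the direct binding energy of the actual peak, since its maximum need not be its origin. Photon energy minus that value gives the true kinetic energy. Subtracting the observed position gives the shift to add everywhere.

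My error bars must include the reference's precision and any remaining distortion. If nothing is stable, I'll need calibrant gas measurements with identical analyser settings.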